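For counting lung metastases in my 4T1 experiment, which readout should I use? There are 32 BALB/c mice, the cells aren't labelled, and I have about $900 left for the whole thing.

I'd use the 6-thioguanine clonogenic assay. 4T1 cells are resistant to the drug and normal lung cells aren't, so you need no label and can detect deposits too small to see. Allow roughly $400 to $600 for 32 mice if you already have tissue culture running.

- Collect the lungs cleanly into cold HBSS, mince finely, and digest in about 1 mg/mL collagenase IV with DNase I for 45 to 60 minutes at 37°C.
- Pass through a 70 µm strainer, wash twice, and resuspend in complete medium with 60 µM 6-thioguanine.
- Plate 1/2, 1/20 and 1/200 of each sample in 10 cm dishes, because burden varies enormously between mice.
- Leave for 10 to 14 days, fix in methanol, and stain with 0.03% methylene blue. Count blind and compare colonies per lung on a log scale, adding one if there are zeros.

Before harvest, check that your own 4T1 stock forms colonies in the drug, ideally by spiking a few hundred cells into a spare lung digest. The tissue must be processed fresh, so recruit a helper or split the harvest over two days with the groups balanced.

This measures viable tumour cell burden. If you specifically need nodule numbers, or expect plenty of visible disease, as after tail vein injection, fix the lungs in Bouin's overnight, move them to 70% ethanol, and count the pale surface nodules under a dissecting microscope. That should cost under $100, but misses small and internal deposits. Inflating with 15% India ink and destaining in Fekete's solution gives stronger contrast, though it compromises later histology.

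H&E step sections are best when lesion size or location matters, but core charges for all 32 could swallow your budget. Whichever you choose, weigh the lungs first, since it's a free cross-check on heavy disease.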